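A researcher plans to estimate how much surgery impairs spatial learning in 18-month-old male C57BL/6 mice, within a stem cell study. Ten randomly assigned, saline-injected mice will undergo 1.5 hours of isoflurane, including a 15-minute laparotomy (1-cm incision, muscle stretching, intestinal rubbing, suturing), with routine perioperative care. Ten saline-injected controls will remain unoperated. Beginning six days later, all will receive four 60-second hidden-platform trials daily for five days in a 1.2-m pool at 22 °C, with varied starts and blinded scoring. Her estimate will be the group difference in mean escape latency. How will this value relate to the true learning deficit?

Escape latency depends on both the route and the swimming speed, so I would first ask whether your operated mice will simply swim more slowly. For a 30-second search, a 10% slowdown adds roughly three seconds, and creating a ten-second gap would take about a 25% slowdown. That is plausible just after laparotomy. By days six to ten, however, the soreness from muscle stretching and the ileus from intestinal rubbing should have largely resolved, even at 18 months, and the limbs were never injured.

I also considered whether the pool treats operated animals differently. Water at 22 °C cools old mice, a shaved belly loses a little more heat, and the sutures will get wet. But a 1-cm incision should be sealed by then, swimming totals at most four minutes a day, and ordinary drying and warming should keep any extra chilling small. Both groups receive the saline and injection handling, routine warming covers cooling under anaesthesia, and isoflurane and the usual short course of analgesia should no longer be sedating them. Any lasting cognitive effect of isoflurane is part of the operation as you have defined it.

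The 60-second limit could compress the difference if many mice kept timing out. That should mostly affect the earliest trials, since C57BL/6 mice of this age can generally learn a pool of this size.

I would expect your latency difference to be a reasonable estimate of the true learning deficit, with little inflation from physical impairment. Describe it as the effect of surgery plus anaesthesia, averaged over the five training days. Swim speed and path length from the same trials are worth reporting alongside it, and if there is a deficit, they will most likely show similar speeds with longer routes in the operated mice.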